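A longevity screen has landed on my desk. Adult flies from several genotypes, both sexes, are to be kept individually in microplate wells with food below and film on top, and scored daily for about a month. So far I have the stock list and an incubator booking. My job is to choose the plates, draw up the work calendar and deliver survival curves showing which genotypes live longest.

Deaths in sealed wells reflect the housing as well as ageing, and the housing does not affect every genotype equally. The main hazard seems to be condensed water. Planning around how long the food lasts would therefore give me too few transfers and possibly false hits, while roomier wells would bring no benefit and might cost me old flies.

The calendar comes first, then: every group gets a new plate every two to three days. That means about eleven transfers in four weeks, and I must size the screen accordingly. I'll use 96-well plates with roughly 170 µL of food, sealed once it is cool and dry on top, and aspirate awake flies through crossed slits, preserving their positions.

Could I ever stretch the interval? This guidance rests on males of a few strains, so I would first need replicate plates of each genotype and sex on weekly and frequent changes, beside vials, for the whole month. The most sensitive group would set everyone's schedule. I won't trust any genotype gap that narrows with fresher plates.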